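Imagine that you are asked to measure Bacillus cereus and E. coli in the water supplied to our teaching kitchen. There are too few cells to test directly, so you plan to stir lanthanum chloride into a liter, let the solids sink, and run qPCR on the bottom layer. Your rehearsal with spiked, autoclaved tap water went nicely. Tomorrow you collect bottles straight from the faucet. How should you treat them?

Most of you would repeat the rehearsal exactly, and you might concentrate nothing at all. Success in autoclaved water need not carry over to fresh water. Too little alkalinity is the likely reason, although that is unproven. Moving the pH around between 7 and 9 won't rescue you, but bicarbonate helps greatly.

So first dissolve 1.68 grams of sodium bicarbonate in your liter, making 20 millimolar. Only then add 2 milliliters of 100 millimolar lanthanum chloride, making 0.2 millimolar. Mix for twenty minutes and allow an hour for settling. Draw off the top ninety percent, save some, and homogenize what remains.

How do you know it worked? Seeing flocs won't tell you. Spike real faucet water and run replicates with 0, 10 and 20 millimolar bicarbonate. For each phase, multiply target concentration by volume, then divide the floc amount by the total. Ten percent is what you would get by simply keeping a tenth of the bottle. Aim above sixty.

Check your two organisms separately, because some species stay below half even with bicarbonate. These expectations rest on limited evidence, so let your own pilot decide.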